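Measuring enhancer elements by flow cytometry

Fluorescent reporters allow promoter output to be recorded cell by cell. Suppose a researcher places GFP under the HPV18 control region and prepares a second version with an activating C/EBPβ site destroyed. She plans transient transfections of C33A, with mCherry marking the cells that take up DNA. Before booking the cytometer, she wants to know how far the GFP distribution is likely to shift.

The customary approach is to assume a halving of signal and collect plenty of events, but this presumes that the cells use the site. In C33A, expect the two distributions to overlap almost entirely. The same mutation can reduce reporter output around fourfold in HeLa. The difference may reflect how little BRM and BRG1 is available to C/EBPβ in C33A, and neither a new detector nor more events can supply a missing cellular activity.

Qualify the host before predicting a shift:

1. Examine these two SWI/SNF proteins by immunoblot.
2. Transfect both reporters and a known activating-site mutant into C33A and HeLa in parallel. Do not substitute C/EBPβ overexpression, which can raise output where the site contributes nothing.
3. Apply matched mCherry gates and find each sample's median GFP/mCherry.
4. Divide mutant by wild type within each line, treating independent transfections as replicates.

Estimate the site's contribution in cells where the known mutant dims. These expectations rest on limited transient-reporter evidence, with conflicting findings from other groups, so let your own parallel test decide.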